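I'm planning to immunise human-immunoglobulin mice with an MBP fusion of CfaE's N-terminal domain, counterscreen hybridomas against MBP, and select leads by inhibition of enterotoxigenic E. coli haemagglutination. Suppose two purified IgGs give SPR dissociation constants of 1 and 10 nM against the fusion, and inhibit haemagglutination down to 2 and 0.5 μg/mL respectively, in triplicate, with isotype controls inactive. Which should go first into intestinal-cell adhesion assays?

Put the 10 nM antibody first, since it inhibits haemagglutination down to 0.5 μg/mL. That is roughly 3 nM IgG, against roughly 13 nM for the tighter binder.

Haemagglutination inhibition is much closer to what you want to measure next, because it asks whether the antibody stops bacteria attaching to a host cell receptor. SPR tells you how tightly it holds the fusion protein, and a weaker binder can easily block better if its epitope lies over the receptor-binding pocket or is more accessible at the fimbrial tip.

A truncated MBP fusion could raise antibodies to surfaces that are absent from assembled CfaE, but those would have dropped out at your functional screen. Both of these inhibit whole bacteria while isotype controls do nothing, which is good evidence that both recognise the native adhesin.

The fourfold advantage is two steps in a doubling series, enough to set the order if it holds across your triplicates. Titrate the lead from about 0.05 to 50 μg/mL in the adhesion assay, and keep the 1 nM antibody as your second candidate.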